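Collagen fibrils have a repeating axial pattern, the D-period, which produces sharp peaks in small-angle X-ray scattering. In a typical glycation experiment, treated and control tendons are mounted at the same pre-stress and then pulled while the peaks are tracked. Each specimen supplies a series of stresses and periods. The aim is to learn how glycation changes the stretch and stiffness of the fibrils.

A measured period reflects chemical treatment as well as load. Write it as D = D₀ + x, where D₀ is the period at pre-stress and x is the subsequent extension. At yield, x = D_yield − D₀. Subtracting control from treated values gives

Δx = ΔD_yield − ΔD₀.

Starting shorter and finishing longer therefore increase x identically, and strain, x/D₀, cannot separate them. This matters because methylglyoxal can lower D₀ by 1–2 nm, while native x is only around 2.5 nm. Those sizes rest on sparse, high-dose evidence, so begin by measuring your own ΔD₀.

If it is negligible relative to control x, then Δx ≈ ΔD_yield and strain suffices. Otherwise, plot stress against absolute D, define yield consistently, and estimate each term with its confidence interval.

For fibril stress σ, a constant offset in D leaves dσ/dD unchanged, whereas modulus, D₀ × dσ/dD, depends slightly on the baseline. Hence compare yield periods and maximum smoothed slopes in MPa/nm, keeping percentage strain as a secondary description.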